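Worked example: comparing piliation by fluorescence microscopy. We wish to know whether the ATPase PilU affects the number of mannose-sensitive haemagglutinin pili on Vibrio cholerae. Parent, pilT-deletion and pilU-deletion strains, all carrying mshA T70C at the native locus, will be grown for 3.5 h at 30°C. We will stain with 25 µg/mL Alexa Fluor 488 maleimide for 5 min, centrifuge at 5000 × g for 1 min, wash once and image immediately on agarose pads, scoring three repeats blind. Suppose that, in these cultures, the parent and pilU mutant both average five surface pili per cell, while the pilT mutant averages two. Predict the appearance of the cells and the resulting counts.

Let's ask what could separate the pili we count from those present in the culture. First, the cysteine substitution could impair assembly. All three strains carry it at the native locus, so it would distort our comparison only if it interacted with one of the deletions. More decisively, our assumed averages already describe these cysteine-bearing strains. Any effect on assembly is included, and the maleimide simply labels exposed thiols on the pili they have.

Second, handling losses might not cancel. The parent can retract pili, whereas the pilT mutant essentially cannot, so retraction during washing or on the pad could selectively lower the parent's count. It would need a net loss of three of its five pili to erase the difference. That is unlikely with brief staining and immediate imaging, since these pili normally persist on the surface and the small dye does not itself trigger wholesale retraction. One gentle spin and wash may shear a few, and short or overlapping fibres may be missed, but neither should change the ranking.

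We therefore expect curved rods with some cell-body fluorescence and thin green filaments distributed along their sides. The parent and pilU mutant should look alike, with about five pili per cell, perhaps slightly fewer as scored. The pilT mutant should look sparser, with about two and probably more bare cells. We would conclude that PilU has no detectable effect on pilus number under these conditions, while PilT is needed for normal piliation.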